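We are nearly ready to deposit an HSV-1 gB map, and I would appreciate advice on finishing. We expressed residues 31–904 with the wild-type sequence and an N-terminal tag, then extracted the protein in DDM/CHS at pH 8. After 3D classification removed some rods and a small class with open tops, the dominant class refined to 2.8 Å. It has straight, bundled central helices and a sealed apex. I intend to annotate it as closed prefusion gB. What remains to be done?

Go ahead with that annotation. A prefusion label becomes misleading when a central-helix proline, such as H516P, prevents the straight helix of the closed state and holds gB in an open, primed form. Your sequence is wild type, so that cause is absent, and your helices and apex have the expected closed geometry. You need no stabilizing disulfide or new preparation. Finish refining the model, check its geometry and fit to the density, and deposit it with the half maps. Report the detergent conditions and the fraction of particles in each class.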